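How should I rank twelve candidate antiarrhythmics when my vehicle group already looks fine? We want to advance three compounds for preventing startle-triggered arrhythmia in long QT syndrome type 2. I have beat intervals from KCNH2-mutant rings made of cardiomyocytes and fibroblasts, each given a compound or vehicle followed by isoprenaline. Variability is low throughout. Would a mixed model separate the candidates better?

Hold off on ranking, because your assay may lack the trigger. KCNH2 variants can make sympathetic neurons overactive. Their firing can provoke propranolol-resistant irregularity even where isoprenaline smooths the rhythm.

Fuse mutant sympathetic organoids to your rings for six weeks, alongside all-control tissues. Record baseline, add 100 nM atropine against cholinergic effects, then give 30 µM nicotine. Measure the interval standard deviation over the first 30 seconds. Evidence covers few variants, so confirm that your vehicle-treated mutants develop extra beats. Then rank compounds by how well they prevent that response.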